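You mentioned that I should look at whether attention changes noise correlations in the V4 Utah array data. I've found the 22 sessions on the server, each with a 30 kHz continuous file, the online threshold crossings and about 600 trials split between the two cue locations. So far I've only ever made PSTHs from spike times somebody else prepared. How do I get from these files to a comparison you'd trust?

I'd start with the threshold crossings, treating each channel as multiunit activity, and get one session working first. Sort the continuous files, with Kilosort for example, only if you need single neuron claims, and rethreshold them at about −4 SD if the online thresholds changed within sessions.

Find the event codes and eye traces, align to stimulus onset, and check your usual PSTHs. Keep correct trials with good fixation and identical stimuli across cues. Choose responsive channels whose receptive fields overlap a stimulus, pooling both cues for selection. Drop trials with array-wide artefacts.

Check how often each pair's crossings coincide within ±0.5 ms (chance is about 3% at 30 spikes/s). An excess in a few pairs suggests crosstalk, so drop those. A widespread excess suggests shared background voltage, which inflates correlations and can survive median subtraction. In that case, high-pass and median-subtract the continuous data, then ZCA-whiten across channels using a covariance estimated with spikes excluded. Rethreshold, starting at −6 SD of the whitened background, and confirm that coincidences fall while rates and waveforms hold.

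Count spikes in a fixed window, say 200 to 500 ms after onset, ending before any target change. Z-score each channel's counts within each stimulus and cue condition, and within block if cues were blocked. Remove slow drift by subtracting a running mean over roughly 50 trials. Then calculate the Pearson correlation across trials for every pair, separately for attention towards and away from the receptive fields.

Average over pairs to get one difference per session, and run a signed-rank test on those 22 differences, showing each animal separately. Pairs share channels, so treating them as independent greatly overstates significance. Expect correlations of roughly 0.05 to 0.2, modestly lower with attention.

Before trusting the result, confirm that attention raises firing rates, which also checks your cue labels. Because measured correlations depend on rate, repeat the comparison with pairs subsampled to match rate distributions across conditions. Then repeat it without microsaccade trials. I'd believe an effect that survives both and shows up in most sessions on a plot of attended against unattended correlation.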